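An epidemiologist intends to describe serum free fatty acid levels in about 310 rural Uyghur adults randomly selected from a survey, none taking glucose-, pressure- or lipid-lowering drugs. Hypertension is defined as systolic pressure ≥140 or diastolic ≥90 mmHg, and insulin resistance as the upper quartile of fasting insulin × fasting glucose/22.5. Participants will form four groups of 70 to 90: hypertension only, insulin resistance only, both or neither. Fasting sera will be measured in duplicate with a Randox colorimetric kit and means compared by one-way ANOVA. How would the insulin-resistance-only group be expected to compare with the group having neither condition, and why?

Fasting free fatty acids come mainly from the breakdown of triglyceride in adipose tissue, a process that insulin normally restrains. The index used here, HOMA-IR, chiefly reflects hepatic insulin resistance, but this usually accompanies resistance in adipose tissue and a greater fat mass, both of which increase fatty acid release. The relationship also runs the other way, because excess fatty acids impair insulin signalling in muscle and liver.

People with a high HOMA-IR have high fasting insulin, which might seem likely to suppress their fatty acids. In practice, that compensation is usually incomplete, so it narrows the difference without generally removing it. Neither group is hypertensive or taking the listed drugs, so those factors do not explain a difference between them. With 70 to 90 people per group, a moderate difference should be detectable by a pairwise comparison following the ANOVA, although individual values will overlap considerably.

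The insulin-resistance-only group is therefore expected to have higher mean fasting free fatty acids than the group with neither condition, largely because insulin restrains their lipolysis less effectively.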